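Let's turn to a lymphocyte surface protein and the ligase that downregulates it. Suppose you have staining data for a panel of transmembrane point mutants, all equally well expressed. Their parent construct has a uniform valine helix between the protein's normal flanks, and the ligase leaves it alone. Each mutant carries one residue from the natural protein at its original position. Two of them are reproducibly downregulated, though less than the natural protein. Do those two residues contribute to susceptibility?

Think about when a point mutant can fool you. You start with the natural helix, change a residue and lose downregulation. You want to say that you removed something the ligase needed, but you may have put an obstacle into a helix that only had to be acceptable. To separate those possibilities, you would need to see what the ligase does with a featureless segment.

Now look at the parent of this panel. It already has a featureless segment, it reaches the surface, and it resists. Each change puts a native residue back, and what you observe is a gain of downregulation. You aren't inferring a requirement from something you broke.

So read the experiment in the ordinary way. Compare each mutant with its parent, express the recovery relative to the natural protein, and conclude that both residues contribute to susceptibility in this background. Don't be put off by partial rescue, because one residue may supply only part of what the ligase needs. Staining won't tell you that they contact the ligase directly, but the answer to our question is yes.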